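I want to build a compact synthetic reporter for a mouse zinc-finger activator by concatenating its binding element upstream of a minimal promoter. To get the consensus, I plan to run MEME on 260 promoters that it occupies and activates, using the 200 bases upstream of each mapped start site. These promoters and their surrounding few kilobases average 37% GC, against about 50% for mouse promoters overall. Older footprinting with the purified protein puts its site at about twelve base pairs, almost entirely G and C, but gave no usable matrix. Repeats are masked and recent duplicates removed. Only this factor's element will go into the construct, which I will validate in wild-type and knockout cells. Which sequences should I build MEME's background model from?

Your 260 windows give MEME about 52,000 bases, and it will score each candidate motif by how poorly the background explains it. Whatever ordinary composition the background fails to describe can therefore come back to you looking like a binding site.

Suppose you feed in a model of mouse promoters overall. It expects 50% GC and meets 37%, so commonplace A and T stretches become surprising and can fill the top results. Meanwhile, your GC-rich site gets less credit than it deserves. Repeat masking won't prevent this, because the bias is spread through the unmasked sequence. Against a 37% background, twelve bases of nearly pure G and C should stand out well.

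If you train on the input instead, the sites themselves end up in the background. One site per promoter would be about 3,100 bases, or 6% of the total, which raises GC by only a few points. That is a small penalty. A high-order model could learn pieces of the site and discount them, but a first-order model has little capacity to do so. You could avoid even that cost by using the flanks, but their similar composition means you would gain little.

Next, the motif becomes a consensus, and here you could pick up another factor's element, such as an Sp1 box. The footprint gives you a width and composition to compare against, though it cannot establish identity. Duplicated promoters could also have inflated a chance sequence, but you have removed those. Finally, concatenation creates junctions that might recruit other proteins. Both junction activity and a mistaken motif should show up as expression that persists in your knockout, and neither argues for a different background.

I would build a first-order background from the same 260 masked 200-base sequences, and search both strands for zero or one site per sequence at widths of about 10 to 14. Before ordering the construct, check that the motif is GC-rich and spread across many promoters. I am confident in that background, and somewhat less sure that the first consensus will make a strong reporter.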